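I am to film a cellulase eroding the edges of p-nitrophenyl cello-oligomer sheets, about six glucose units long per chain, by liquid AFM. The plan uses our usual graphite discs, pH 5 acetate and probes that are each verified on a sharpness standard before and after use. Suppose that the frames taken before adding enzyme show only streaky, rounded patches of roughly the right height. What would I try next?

Anyone would suspect a blunt tip, but a probe that passes the standard on both sides of the run rules that out.

What I haven't questioned is a mounting surface inherited from other work. A surface can influence the form of a self-assembled particle seen on it, probably by reshaping it or by catching a different fraction of the suspension.

Here that surface is graphite, on which these oligomers give soft, round, badly tracked features. They stand about 3.5 nm high, against 4 nm for the rigid sheets seen on mica, so the right height is no reassurance. I could discard a good batch, or mistake unstable outlines for digestion.

So I'll put the same batch on freshly cleaved, hydrophilic mica. I'll spread 60 µL at 4 mg/mL in water over 1 cm², dry it for 16 hours, rinse, and rehydrate in 50 mM acetate. Dilute adsorption without drying appeals to me for enzyme work, but it is untested, so I'll start with the dried preparation and say so. The cellulase goes in once the sheets on mica keep their outlines through repeated gentle scans, and I'll film exposed edges in multi-sheet aggregates, since isolated sheets can remain largely undigested.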